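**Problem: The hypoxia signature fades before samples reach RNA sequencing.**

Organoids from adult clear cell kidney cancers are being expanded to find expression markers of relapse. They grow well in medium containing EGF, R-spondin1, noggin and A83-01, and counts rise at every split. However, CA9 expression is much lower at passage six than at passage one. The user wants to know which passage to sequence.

Normal kidney cells may be taking over. Check for a declining VHL mutant allele fraction, and sequence only cultures that match their tumour. Restart early stocks without R-spondin1 and A83-01, which help normal epithelium but are generally dispensable for the cancer. Retain EGF, because most tumours need it despite what VHL loss suggests. To confirm these choices, withdraw each factor from tumour and normal cultures side by side, dividing two-week counts by those in full medium. Favour omissions that lower only the normal ratio. Protection in mixtures is uncertain, so continue genotyping.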